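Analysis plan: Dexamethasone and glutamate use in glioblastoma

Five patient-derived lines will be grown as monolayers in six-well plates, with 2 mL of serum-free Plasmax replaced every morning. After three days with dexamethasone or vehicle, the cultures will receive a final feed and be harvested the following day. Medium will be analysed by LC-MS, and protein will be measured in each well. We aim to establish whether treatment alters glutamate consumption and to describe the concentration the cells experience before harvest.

The customary analysis would subtract harvest-day glutamate from the fresh value and divide by 24 hours. We will not rely on it, because such cultures can exhaust their roughly 100 µM within 3 hours. Both arms would then appear identical, with rates understated about eightfold or more.

Medium will instead be collected from culture and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. The primary outcome will come from the early linear decline, corrected for cell-free drift:

Uptake (nmol/hour/mg) = fall (µM/hour) × 2 mL ÷ protein (mg).

An acceptable fit must include several points well above detection and remain stable without its final point. Otherwise, we will repeat with earlier sampling. Arms will be compared within each line over this window, and rates from exhausted samples will be labelled lower bounds. Glutamine will also be measured, since its release would be consistent with glutamate conversion.

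Exposure will provisionally be described as a short pulse followed by about 21 hours near zero. Evidence across laboratories is mixed, so we will verify this for every line.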